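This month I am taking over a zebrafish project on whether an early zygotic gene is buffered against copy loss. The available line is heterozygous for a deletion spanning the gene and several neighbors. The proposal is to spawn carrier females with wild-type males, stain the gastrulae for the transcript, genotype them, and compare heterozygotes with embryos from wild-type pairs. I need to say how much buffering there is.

Using only carrier females leaves me blind to a parental difference. For fly snail, a maternal deficiency makes compensation look substantially fuller than a paternal one, probably through the mother's genotype. My fish might do likewise.

I'll also spawn carrier males with wild-type females, then stain stage-matched clutches together, including the controls and two-copy siblings. Each direction gets its own ratio of heterozygote mean to control mean. If they agree, either will do. If not, I'll report both and provisionally use the carrier-father ratio, whose mothers match the controls.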